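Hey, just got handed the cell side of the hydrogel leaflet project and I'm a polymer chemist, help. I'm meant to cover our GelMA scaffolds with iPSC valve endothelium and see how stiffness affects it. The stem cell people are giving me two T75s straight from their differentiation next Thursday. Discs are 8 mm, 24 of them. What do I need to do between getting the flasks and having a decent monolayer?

You'll need to purify the cells, seed them densely and allow three to five days. Fresh differentiations are usually mixed, and the other cells can overgrow your endothelium.

1. Ask the stem cell team today about purity, cell numbers, medium and hands-on help. Unless the cells are over 90% endothelial, order CD144 magnetic beads and borrow a magnet and columns.
2. Make the discs aseptically, wash for a day or two in PBS to remove photoinitiator, and soak overnight in medium.
3. Coat with fibronectin, 20 µg/mL for an hour at 37°C.
4. On Thursday, detach with Accutase, strain, bead-purify and count. Your discs total 12 cm², so 100,000 cells/cm² takes 1.2 million. If you're short, expand for a few days on fibronectin.
5. In a non-treated 48-well plate, put 50,000 cells in a 30 µL drop on each disc. Wick off surface liquid first so it stays put.
6. Incubate for one to two hours, then gently add 0.5 mL medium. Feed the next day, then every two days.
7. Stain a spare disc per stiffness for VE-cadherin. Continuous cell outlines mean you have a monolayer.

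Beads will do for a first monolayer, but also keep blood vessel endothelium. Before the stiffness comparison, ask the team about sorting CD144+ LEPR+ CLDN5− cells to enrich for heart lining cells, including valve. This isn't established across lines, so have them pilot it and check by qPCR.

Seed a coated plastic well too: if only that thrives, suspect the gels. Also ask whether the medium contains SB431542, which can mask stiffness responses by blocking TGF-beta signalling.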